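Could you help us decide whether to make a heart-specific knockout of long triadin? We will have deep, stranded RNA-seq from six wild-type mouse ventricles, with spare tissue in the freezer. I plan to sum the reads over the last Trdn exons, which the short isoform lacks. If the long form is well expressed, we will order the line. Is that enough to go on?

That sum could have you knocking out a protein you cannot even detect. In mouse heart, a separate noncoding sense RNA starts beside Trdn's internal antisense promoter and splices onto those same exons.

Search your reads there for a first exon that joins later exons but receives no upstream splices. If it appears, blot for long triadin. Then try RT-qPCR from an exon before the promoter to a long-form exon beyond it, validating on tissue with the long protein against tissue with the internal RNA but no long protein. Hold the order until those checks support it.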